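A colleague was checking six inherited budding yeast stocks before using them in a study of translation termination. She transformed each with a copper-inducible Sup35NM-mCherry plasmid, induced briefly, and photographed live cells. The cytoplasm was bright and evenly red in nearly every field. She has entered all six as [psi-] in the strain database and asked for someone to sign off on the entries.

Change those entries to undetermined. Known [PSI+] strains usually look diffuse with Sup35NM-mCherry too, probably because cleavage releases soluble fragments that still glow but cannot join aggregates. Brightness therefore offers no reassurance.

She should repeat the imaging with Sup35NM-GFP, or Sup35NM-TagRFP-T if she needs red. Alongside the stocks, she should induce known [PSI+] and [psi-][pin-] strains carrying the same construct, then compare the fractions of cells with foci. A diffuse stock counts as negative only if the known positive shows clear foci under identical conditions.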